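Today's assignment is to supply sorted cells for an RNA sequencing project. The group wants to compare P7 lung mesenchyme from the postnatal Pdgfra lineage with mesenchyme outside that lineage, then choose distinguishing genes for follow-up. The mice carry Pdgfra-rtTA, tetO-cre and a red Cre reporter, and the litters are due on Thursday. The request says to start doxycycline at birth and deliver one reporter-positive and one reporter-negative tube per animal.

The gene list depends on what lands in my negative tube. Any lineage cell that escapes labeling will be sorted there and blur the comparison. If I only feed the mother doxycycline, I should expect many such cells, probably because milk supplies too little drug. Injecting her would leave me relying on milk too.

So I will keep the diet ordinary until birth, then weigh the newborns and give each 100 mg/kg intraperitoneally at P0. At 10 mg/mL in sterile saline, that comes to 10 µL per gram, delivered through a 30-gauge needle while I watch for leakage. The mother then stays on 625 mg/kg doxycycline chow through P7.

I have no firm figure for how much this improves labeling, so I want a check before we pay for libraries. In the first litter, I will measure how many PDGFRα-positive cells are red, with undosed mice of matching genotype for background. If many are unlabeled, I will examine my technique and then try repeat injections in a pilot.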